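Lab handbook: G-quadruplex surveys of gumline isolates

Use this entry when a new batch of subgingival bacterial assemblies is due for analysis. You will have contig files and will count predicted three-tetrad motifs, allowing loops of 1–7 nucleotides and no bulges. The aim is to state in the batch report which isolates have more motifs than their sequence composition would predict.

The word "composition" leaves the scale unspecified. About four in five oral genomes that pass a genome-wide enrichment test fail when composition is preserved kilobase by kilobase.

1. Make two sets of dinucleotide-preserving shuffles, one across whole contigs and one within non-overlapping 1-kb windows. Use the same algorithm so that only scale differs. The best window size isn't established, so record yours.
2. Begin with 10–50 copies per set, scan them exactly like the assembly, and average. Add copies if the mean is near zero, where ratios are unreliable.
3. Apply one-sided Poisson tests, with Benjamini–Hochberg correction because you are testing many isolates.
4. Compare expectations as well as verdicts. Similar expectations with different verdicts are borderline. A local expectation rising clearly toward the observed count indicates scale dependence.
5. List recurring motif sequences for any excess, since repeats sometimes contribute. The shuffles cannot tell them from diffuse G-rich background.
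6. Report both outcomes. Local shuffling may absorb real signal, so avoid saying "chance" and describe a vanished excess as shared with surrounding sequence.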